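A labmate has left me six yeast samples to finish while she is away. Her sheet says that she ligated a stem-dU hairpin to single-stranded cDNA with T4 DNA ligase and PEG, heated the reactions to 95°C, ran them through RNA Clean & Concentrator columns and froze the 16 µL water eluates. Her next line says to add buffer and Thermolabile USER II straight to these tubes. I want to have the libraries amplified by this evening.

Is there any reason not to add the enzyme directly? The case I would worry about is ligated cDNA still sitting in its heat-inactivated ligase and PEG mixture. There USER II opens only around a tenth of the product, and the remedy is to purify it and digest in fresh buffer.

These samples have already been through a column, though, and are in water. The ligation mixture is gone. Another cleanup before digestion would just cost me time and perhaps a tenth of the cDNA. The dU is also in the stem, where it cuts well, so I will follow her sheet as written.

Each thawed eluate gets 2 µL of 10× CutSmart and 2 µL of USER II at 1 U/µL, making 20 µL, followed by 15 minutes at 37°C. Afterwards I will do the normal column cleanup to clear the small adapter pieces, choose the cycle number with a small test PCR, and amplify the rest. That should fit comfortably into today.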